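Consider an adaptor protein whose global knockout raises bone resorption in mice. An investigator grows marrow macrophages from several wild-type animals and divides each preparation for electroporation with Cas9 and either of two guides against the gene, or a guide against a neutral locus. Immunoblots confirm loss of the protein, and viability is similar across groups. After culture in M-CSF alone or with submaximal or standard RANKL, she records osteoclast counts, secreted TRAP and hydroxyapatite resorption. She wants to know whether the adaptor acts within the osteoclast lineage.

The usual analysis compares deficient and control macrophages in defined medium and attributes any difference to the gene's action in those cells. This reasoning fails when the deficient cells are harvested from a body-wide knockout. Such cells have been exposed to mutant stroma, cytokines and hormones, and the lasting effects of that exposure can account for a whole culture phenotype.

Here, however, the donors were wild type, and each preparation was divided before the gene was disrupted. Edited and control cells lived in the same normal animal. Their history cannot explain a difference between them, so the ordinary comparison is valid and proceeds as follows.

1. Check that wells given only M-CSF contain essentially no osteoclasts.
2. Average the replicate wells for each mouse, guide and RANKL dose. The mouse is the unit of replication.
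3. Within each mouse and dose, subtract the neutral-guide value from the value for each targeting guide.
4. Report the mean difference with its 95% confidence interval, calculated as mean ± t × s/√n. Here s is the standard deviation of the differences, n is the number of mice, and t is the critical value for n − 1 degrees of freedom.
5. Repeat this for all three readouts and check that the two guides agree. Pay particular attention to submaximal RANKL, because a saturated response can conceal an increase.

A consistent increase supports the conclusion that the adaptor restrains osteoclast formation from within the lineage. The investigator can state this directly, with no further experiment to account for the donors' environment.

The normal limits of a culture assay still apply. A positive result does not exclude additional actions in other tissues. A negative result leaves open a role in earlier progenitors or one that depends on signals missing from the medium.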